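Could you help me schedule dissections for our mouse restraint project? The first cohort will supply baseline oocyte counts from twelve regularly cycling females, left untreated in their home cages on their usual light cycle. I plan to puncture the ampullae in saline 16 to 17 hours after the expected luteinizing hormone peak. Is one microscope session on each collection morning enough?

That depends on whether one visit can catch something temporary, since an event that runs early may leave nothing where you look. After proestrous stress, some mice have oocytes beyond the ampulla by morning, apparently from early ovulation. Scoring those animals takes extra time, because the entire oviduct must be searched.

For that to matter, though, something has to disturb the timing, and this cohort receives no stress or treatment. Your interval is just when normally ovulated oocytes sit together in the swollen ampulla.

Book the single session, keeping each day's animals within that hour. Puncture both ampullae as usual and add the two counts for each mouse.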